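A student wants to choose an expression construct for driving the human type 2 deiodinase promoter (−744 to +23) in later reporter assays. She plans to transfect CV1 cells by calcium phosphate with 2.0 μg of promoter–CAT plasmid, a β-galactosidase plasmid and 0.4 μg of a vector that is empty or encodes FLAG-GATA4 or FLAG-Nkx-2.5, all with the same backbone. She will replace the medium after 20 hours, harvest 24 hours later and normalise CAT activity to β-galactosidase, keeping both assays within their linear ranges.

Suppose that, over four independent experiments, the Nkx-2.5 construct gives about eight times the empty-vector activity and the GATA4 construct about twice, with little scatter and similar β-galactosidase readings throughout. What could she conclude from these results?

If I imagine her choosing Nkx-2.5 and later regretting it, what could these controls have missed? The β-galactosidase readings argue against unequal transfection, toxicity or a distorted denominator, but they say nothing about how much of each transcription factor was made. Equal DNA in the same backbone can give unequal protein, and a roughly four- to sevenfold excess of Nkx-2.5 could explain the gap if the response were proportional. That is possible, and it would undermine a claim that Nkx-2.5 is stronger per molecule. But she is choosing a construct, and the amount of protein it produces is part of its performance. Whether it wins by abundance or potency, it should win again under the same conditions.

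The other unseen step is where the factor acts. Nkx-2.5 might stimulate CAT through cryptic sites in the reporter backbone. To reverse her choice, that would have to account for most of the eightfold response, despite an intact promoter sitting directly upstream of CAT. I think that is unlikely, and the steady β-galactosidase argues against a general rise in transcription. A promoterless CAT plasmid or binding-site mutants would become useful when she wants to locate the response, but her choice need not wait for them.

I would conclude that, at 0.4 μg in CV1 cells under this protocol, the Nkx-2.5 construct drives the −744 to +23 reporter to about four times the activity obtained with the GATA4 construct, which itself activates modestly. She should choose the Nkx-2.5 construct for her later assays. The results do not establish direct binding or greater intrinsic potency, and she would need an anti-FLAG blot with a DNA titration only if she wanted to compare the proteins themselves.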